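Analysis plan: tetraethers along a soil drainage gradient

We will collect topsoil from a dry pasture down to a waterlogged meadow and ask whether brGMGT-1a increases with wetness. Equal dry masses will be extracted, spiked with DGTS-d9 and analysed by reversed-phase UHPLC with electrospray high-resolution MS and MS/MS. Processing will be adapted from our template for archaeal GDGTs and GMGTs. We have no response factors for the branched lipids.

A quick pass with the archaeal template could report false absences, or credit brGMGT-1a with the area of another lipid. The template expects bridged compounds a few minutes before their unbridged equivalents. In marine particulate extracts on one reversed-phase method, however, brGMGT-1a comes after brGDGT-1a, as a double peak at about +0.4 and +0.7 minutes. Whether soil extracts on our column behave alike is not established, so that position will be our starting point and fragmentation will decide the assignment.

1. We will locate brGDGT-1a in each run from its [M+H]⁺ ion at m/z 1022.010. Mass windows will be held near 3 ppm as a precaution, since the second carbon-13 isotope peak of brGMGT-1a is only about 9 ppm lower.

2. We will remove the inherited retention window and extract m/z 1019.994. The minute following brGDGT-1a will be examined first, and the remainder of the trace afterwards.

3. Every candidate's MS/MS spectrum will be compared with published spectra of brGMGT-1a and the single-ring brGDGT-1b. Both are C₆₆H₁₃₀O₆, so accurate mass cannot distinguish them. Matches to brGDGT-1b will be excluded. Matches to brGMGT-1a will be retained wherever they elute, and their offsets will define the batch window.

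4. If no candidate matches clearly, we will run an extract known to contain brGMGT-1a under the same conditions before scoring the soils as negative.

5. We will integrate all assigned peaks, taking both parts of a double peak where each qualifies. The areas of [M+H]⁺, [M+NH₄]⁺ and [M+Na]⁺, where present, will be summed and divided by the DGTS-d9 area.

Lacking response factors, we will not treat these areas as true ratios between different lipids. We will answer the drainage question by comparing normalised brGMGT-1a between plots and plotting it against soil water content.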